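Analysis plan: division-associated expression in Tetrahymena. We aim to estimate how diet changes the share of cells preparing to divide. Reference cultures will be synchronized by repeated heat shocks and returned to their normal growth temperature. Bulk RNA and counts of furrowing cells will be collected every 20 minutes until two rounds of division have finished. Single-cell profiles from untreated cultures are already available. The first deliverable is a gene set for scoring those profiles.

Division transcripts can peak before cells visibly divide, and the first cycle after a shock may be highly synchronous without being typical. A contrast centered on the first furrowing peak could therefore select growth or recovery genes and even invert the score.

Our provisional contrast will be the approach to the second division against the growth interval following the first. Earlier samples will be excluded. This choice draws on limited evidence from cold-shocked Dictyostelium, whose windows of 5–7 hours and 3 hours cannot be assumed here.

We will express each gene as a percentage of its summed normalized expression, retain those whose maximum exceeds their median by more than 1.5 median absolute deviations, and group them by peak time. Untreated cells will be clustered independently. Hypergeometric overlaps between cluster markers (AUC above 0.8) and the time groups, with shared genes as background, will fix the final windows.

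Signature genes must peak in the predivision window and significantly exceed the growth reference. Validation will use independently staged cells, because the clusters helped choose the windows.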